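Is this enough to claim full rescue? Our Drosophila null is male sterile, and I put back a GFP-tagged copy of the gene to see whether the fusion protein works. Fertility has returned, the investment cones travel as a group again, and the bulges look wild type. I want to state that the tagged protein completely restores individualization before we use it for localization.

You have shown that it restores fertility and apparent cone movement. A partial rescue could do that too. Males need only some working cysts to breed, and tidy cones with large bulges are compatible with outright failure in roughly half. Support for that figure is limited, so treat it as a possibility to test.

1. Choose how close to wild type counts as complete rescue.
2. Prepare testis cross-sections for transmission electron microscopy from several rescued males and matched controls, all two to four days old.
3. Restrict scoring to central cysts with differentiated mitochondria, including a dense major derivative. Immature cysts share cytoplasm anyway, and controls reveal how often you include them by mistake.
4. Look for a separate membrane around each of the 64 spermatids. Multiple axonemes in common cytoplasm mean failure.
5. Independently record retained cytoplasm, since enclosure can succeed while clearance fails.
6. Compare both defective fractions, male by male, against your margin.

Claim full rescue only if both pass. Even 30 flawless independent cysts leave a 95% upper bound near 10%, so sample further if your margin is tighter.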